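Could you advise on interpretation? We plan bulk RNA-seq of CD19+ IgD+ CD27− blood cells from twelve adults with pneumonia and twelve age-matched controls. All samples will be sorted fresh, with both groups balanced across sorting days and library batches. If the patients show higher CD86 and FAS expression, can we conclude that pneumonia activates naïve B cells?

Batch effects are the usual objection, but your balanced design answers it. My concern is that you are averaging over a population defined by stand-in markers. When illness changes who meets the definition, the average moves even if no cell changes. Extra CD27-negative memory cells in your patients' fractions could raise both transcripts, and you would credit the naïve cells.

Laboratories disagree on how much this happens. Applied computationally to sequencing-based protein data, your gate can contain around 30% memory cells, depending on disease. Fluorescence sorts from healthy adults look about 95% unmutated, on thin evidence, and the gap is unexplained.

So check your own fractions, which reanalysis with the sorting markers cannot do. Reconstruct each donor's receptors from the RNA-seq, and examine mutations per sequence as well as isotype. One or two mutations alone do not establish memory. If contamination differs between groups, include it in a sensitivity analysis or confirm the result in single cells before claiming activation. Reserve extra CD20, CD21 and CD24 gates for demonstrated contamination, as they cost cells and have only computational support.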